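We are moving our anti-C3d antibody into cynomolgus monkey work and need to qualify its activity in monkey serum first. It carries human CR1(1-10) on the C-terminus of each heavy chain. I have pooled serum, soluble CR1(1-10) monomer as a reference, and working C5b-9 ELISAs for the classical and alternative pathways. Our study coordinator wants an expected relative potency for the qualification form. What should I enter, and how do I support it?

Enter two values, one per pathway, and measure both in monkey serum. Counting CR1 units predicts twofold throughout, but in human serum this format is roughly 6 to 12 times as potent as monomer in the alternative pathway and only about twice as potent in the classical. The likely reason is that tethered units engage neighboring C3b molecules, while convertases built on C4b benefit less. That mechanism is inferred, and the figures may not transfer between species.

1. Titrate fusion and monomer on the same plate at the same serum dilution, capturing both plateaus. Extend the fusion's alternative-pathway series well below the monomer's.
2. For each pathway, calculate R = IC50(monomer) / IC50(fusion) in moles of intact protein.
3. Run human serum alongside. An alternative-pathway R near two there suggests lost bivalency, so check for clipping before attributing anything to species.
4. Confirm the pattern by hemolysis.
5. Repeat independently with verified lots, and set each pathway's monkey limits at the mean of log R plus or minus three standard deviations, converted back to ratios.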